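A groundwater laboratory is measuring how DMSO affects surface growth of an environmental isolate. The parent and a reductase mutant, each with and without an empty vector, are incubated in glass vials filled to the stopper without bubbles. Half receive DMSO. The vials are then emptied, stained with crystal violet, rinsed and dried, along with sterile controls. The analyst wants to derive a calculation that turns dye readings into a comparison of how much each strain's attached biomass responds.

Begin with where the dye comes from. Attached cells and matrix retain crystal violet, and solvent pools the dye from every surface it touches. In a partly filled vessel, the total is T = S + R, where S is submerged film and R is the ring at the air–liquid boundary.

Suppose an electron acceptor multiplies S by k and leaves R alone. Writing f = S/(S + R) for the untreated culture gives:

Observed fold change = (kS + R)/(S + R) = 1 + f(k − 1).

A large ring makes f small and pulls the ratio toward one. For example, f = 0.2 turns a doubling into a 1.2-fold change. An empty vector can enlarge the ring, which is why cultures standing under air may need their regions assessed individually.

These vials, however, were filled to the stopper. They had no air–liquid boundary, so R = 0, f = 1 and the observed ratio equals k. Ordinary whole-vial extraction measures what the analyst wants.

1. Add the same volume V of 30% acetic acid to every vial, enough to reach all stained surfaces, and leave it for 15 minutes.
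2. Mix and read at 590 nm, diluting by a factor D if needed to stay within the linear range.
3. Read the matching sterile controls in the same way to obtain the blank.
4. Absorbance tracks concentration, so calculate the relative dye amount as T = (absorbance − blank) × D × V.
5. For each strain and independent replicate, divide T with DMSO by T without it, provided the untreated signal is clearly above the blank.
6. Compare these ratios, with their uncertainty, between the plasmid-free parent and mutant to test the gene's role. Compare each with its vector-bearing counterpart to detect any effect of the plasmid or selection.

One extract per vial is sufficient.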